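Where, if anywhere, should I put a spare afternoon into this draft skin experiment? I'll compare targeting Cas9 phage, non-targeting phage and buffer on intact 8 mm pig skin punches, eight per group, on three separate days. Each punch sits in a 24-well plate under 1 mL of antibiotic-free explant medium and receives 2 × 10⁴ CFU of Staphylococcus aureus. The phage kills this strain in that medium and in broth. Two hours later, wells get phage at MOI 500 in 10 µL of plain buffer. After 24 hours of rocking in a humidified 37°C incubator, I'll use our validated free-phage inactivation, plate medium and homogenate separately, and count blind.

Non-targeting phage controls for the particles and for killing unrelated to the guide, while 10 µL of buffer barely alters a 1 mL well. Submersion and humidity rule out drying, and activity in the explant medium is already established. Phage-treated samples could otherwise lose bacteria during plating, but the validated inactivation covers that. Separate medium and homogenate counts will show where survivors end up, although a lower skin count could partly reflect less seeding from the liquid.

The larger difference between this experiment and the successful killing tests is that pig skin brings its own organisms. These commonly include staphylococci, sometimes S. aureus itself, and those in follicles can survive surface cleaning. A day of rocking at 37°C without antibiotics gives even a small resident population time to rival an inoculum of 2 × 10⁴ CFU. The draft mentions neither sterile tissue nor plating that distinguishes the added strain.

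That background would not necessarily cancel between groups. In control wells, the inoculated strain may dominate and suppress the residents. Where targeting phage removes it, insensitive residents could grow on the spare nutrients and bring the total back toward control levels. Good killing would then look like failure or resistance. Blind counting and three separate days would not correct this, and ordinary staphylococcal agar might not either. How serious the risk is depends on your skin supply, which is cheap to test.

Spend the afternoon setting up a few uninoculated punches, prepared and incubated exactly as planned, then plate their medium and homogenate the next day on your counting agar. If nothing grows that could obscure or be mistaken for your strain, run the draft unchanged. If such colonies appear, use a resistance-marked, phage-susceptible version of the strain and count on the corresponding selective agar, keeping the wells antibiotic-free.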